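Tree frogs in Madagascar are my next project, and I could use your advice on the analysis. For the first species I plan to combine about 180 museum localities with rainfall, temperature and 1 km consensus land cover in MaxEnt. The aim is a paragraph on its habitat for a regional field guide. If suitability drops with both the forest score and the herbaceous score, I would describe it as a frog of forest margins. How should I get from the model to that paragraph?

A consensus score records how well the source maps agree as well as how much of a cover type is present. A pixel with low forest and herbaceous scores could therefore be a margin, or a place the maps label differently.

In MaxEnt models of Southeast Asian invasive herbs and shrubs, suitability mostly declines as scores rise, even for contrasting classes, a pattern judged from plots without formal testing. Malagasy frogs are untested, so assume neither that your model shares it nor that it escapes it. The screen needs no new data.

1. Examine the marginal curves, starting with classes above 5% permutation importance, and note whether contrasting ones all fall.
2. Exclude open water and map the maximum class score in each pixel.
3. Put that map next to suitability and judge by eye whether the best sites gather where the maximum is low. There is no fixed cutoff.

Make that comparison before drafting. If the best sites gather there, replace "a frog of forest margins" with "predicted suitability is high where land cover is uncertain or mixed."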